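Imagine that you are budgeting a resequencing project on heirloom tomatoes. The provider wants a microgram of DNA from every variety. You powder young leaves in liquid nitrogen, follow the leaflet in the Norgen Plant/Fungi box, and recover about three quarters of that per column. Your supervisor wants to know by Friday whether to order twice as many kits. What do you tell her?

Tell her you will try unheated lysis first. Doubling the order assumes the leaflet gives the best recovery, but this CTAB kit's 65°C step can cost you DNA, perhaps by extracting polysaccharides that hinder binding. Lyse for ten minutes at about 25°C instead, and expect roughly fifty percent more from young tomato leaves. That could cover your shortfall. Because this rests on one laboratory's experience, split about ten powders evenly, run both temperatures, and budget from your fluorometer readings. For grasses or SDS kits, keep the heat.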